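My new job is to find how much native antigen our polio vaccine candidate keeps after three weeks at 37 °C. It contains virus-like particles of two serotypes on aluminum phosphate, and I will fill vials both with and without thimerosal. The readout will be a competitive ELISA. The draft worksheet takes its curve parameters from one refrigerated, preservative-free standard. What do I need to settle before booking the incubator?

I need to know whether both fills share a curve shape, since the worksheet assumes it. For type 1 and 3 particles on this adjuvant, 0.005% thimerosal depresses the top and alters the slope before any heating. If that depression were counted as antigen, my preserved vials would look too good.

First I'll titrate antigen-free placebo and unstressed full- and half-strength vaccine against antibody, with and without thimerosal, on one plate. Unchanged placebo and overlapping curves would let me keep the worksheet. If thimerosal acts on the coating or antibody, the placebo should fall too, which would establish interference. A change only where antigen is present would send me looking for particle damage.

Given interference, I'll try refrigerated preserved vaccine as that arm's reference, locking its four-parameter plateaus and slope. Percent remaining is 100 × reference EC50/sample EC50. It conceals its own losses, so the unpreserved arm keeps a separate reference, and comparing the two measures damage only with interference removed.

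I'll book the incubator once known samples recover at 80–120%, with relative standard deviation no higher than 20%.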